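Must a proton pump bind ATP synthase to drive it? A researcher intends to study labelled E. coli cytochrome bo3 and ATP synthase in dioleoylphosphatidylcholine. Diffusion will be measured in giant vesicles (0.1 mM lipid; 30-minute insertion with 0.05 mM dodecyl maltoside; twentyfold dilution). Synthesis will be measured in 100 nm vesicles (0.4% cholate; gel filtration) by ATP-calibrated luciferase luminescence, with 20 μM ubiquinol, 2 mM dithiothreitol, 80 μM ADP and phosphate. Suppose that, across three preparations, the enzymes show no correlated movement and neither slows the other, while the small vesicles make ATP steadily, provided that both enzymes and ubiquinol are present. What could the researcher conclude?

The researcher could conclude that the results support cytochrome bo3 driving ATP synthase without forming a stable complex with it. Sharing a sealed membrane appears to be enough.

Two enzymes bound together would travel together, so their labels would show correlated movement. They might also slow each other, although this is the weaker test because diffusion in a membrane depends only modestly on protein size. Neither sign appears in three preparations, so most of the molecules are moving independently.

The small vesicles show that the enzymes nevertheless work together. Dithiothreitol keeps the quinone reduced, bo3 oxidises ubiquinol and moves protons across the membrane, and ATP synthase uses the resulting proton motive force. Contaminating ATP would not give a steadily rising signal, and contaminating adenylate kinase would not need ubiquinol and both enzymes.

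Could leftover dodecyl maltoside have separated a complex in the giant vesicles? Twentyfold dilution leaves about 2.5 μM, roughly seventy times below its critical micelle concentration. It is also a mild detergent, routinely used at far higher concentrations to purify intact membrane complexes, so it is an unlikely explanation for the independent movement.

The conclusion concerns lasting association in this lipid, since diffusion measurements would miss fleeting encounters. Such encounters are not needed to explain the synthesis, however. The proton motive force extends across the whole vesicle membrane, and a correctly oriented ATP synthase can draw on it wherever the pump happens to be.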